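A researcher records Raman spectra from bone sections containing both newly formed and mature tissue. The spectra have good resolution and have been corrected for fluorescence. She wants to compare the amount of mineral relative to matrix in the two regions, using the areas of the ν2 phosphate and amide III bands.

Question 1. Why is the total area under the ν2 region a misleading measure of mineral?

Answer. It contains an organic shoulder near 393 cm⁻¹, extending across about 380–410 cm⁻¹. This inflates the ratio proportionally more in new tissue. Trimming the window leaves some organic contribution, and treating the shoulder as baseline discards genuine phosphate.

Question 2. How should she obtain the phosphate area?

Answer. She should fit her average spectrum from 375 to 500 cm⁻¹ with one organic Gaussian bounded at 388–397 cm⁻¹ and four width-limited phosphate Gaussians initially at 420, 430, 450 and 460 cm⁻¹, all non-negative. Any leftover background is removed beforehand with a line through about 374 and 500 cm⁻¹. She then fits individual spectra with similar centres and widths and totals just the four phosphate areas, each being 1.0645 × height × full width at half maximum.

Question 3. How can she tell whether the separation worked?

Answer. No structure should remain in the residuals around the shoulder, different starting values should give nearly the same total, and the excluded area should rise and fall with amide III.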